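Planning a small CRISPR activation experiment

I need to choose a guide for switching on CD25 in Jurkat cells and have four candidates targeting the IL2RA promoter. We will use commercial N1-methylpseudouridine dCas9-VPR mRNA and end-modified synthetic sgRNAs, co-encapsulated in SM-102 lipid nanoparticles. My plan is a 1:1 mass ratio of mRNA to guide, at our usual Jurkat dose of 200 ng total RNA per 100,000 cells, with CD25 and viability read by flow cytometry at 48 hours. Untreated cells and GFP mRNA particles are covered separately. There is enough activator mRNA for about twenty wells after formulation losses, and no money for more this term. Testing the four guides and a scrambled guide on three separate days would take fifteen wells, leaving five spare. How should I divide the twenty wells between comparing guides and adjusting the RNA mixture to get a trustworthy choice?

At 1:1 by mass, a roughly 100-base guide outnumbers an activator mRNA of around 6,000 bases by about sixty to one. Each mRNA makes many proteins, so that doesn't prove the ratio is optimal, but it is a reasonable mixture, and the end modifications help the guides survive until protein appears. Your four guides also share their length and chemistry, so I'd expect a ratio change mostly to move them up or down together. Five wells would barely test that, and each new ratio means another formulation with its own losses.

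The dose is less certain. Your usual 200 ng presumably delivers well to Jurkats, but nothing you describe shows that it separates good IL2RA guides from middling ones. If several push CD25 close to its maximum, you could get a very reproducible tie. Simply lowering the dose throughout risks the opposite problem, because a large activator mRNA may express much less well than your usual cargo.

Fortunately, your limit is really about 2 µg of mRNA, and it needn't be spent in 100 ng portions. The fifteen planned wells use 1,500 ng. Repeating all fifteen at a quarter of the dose uses another 375 ng, drawn from the same particles, and leaves 125 ng in hand. There is no need to spend any on further controls, since the scrambled guide covers CD25 induction by the particles or activator, and untreated cells and GFP are already provided for.

So keep 1:1 and spend nothing on adjusting the mixture. On each of three days, run all four guides and the scrambled guide at both 200 ng and 50 ng total RNA per 100,000 cells. Dose by measured encapsulated RNA, so that a better formulation doesn't pass for a better guide. Compare CD25 intensity across all live cells as well as percent positive, which tends to plateau first.

Choose the guide that leads consistently across days with acceptable viability, letting the lower dose settle any tie at the top. I'm fairly confident this will reveal a difference large enough to matter, and if two guides remain level at both doses, either is a sound choice.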